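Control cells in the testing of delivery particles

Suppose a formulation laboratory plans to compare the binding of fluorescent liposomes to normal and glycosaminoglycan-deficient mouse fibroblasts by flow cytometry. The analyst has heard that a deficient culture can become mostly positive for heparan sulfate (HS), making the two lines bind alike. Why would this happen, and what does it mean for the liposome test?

The effect is known from a single stock of CHO pgsB-618, where a positive minority can become the large majority in about a fortnight. The origin of such cells is unsettled. They might enter by contamination, descend from a founding population that was never clonal, or arise through a later genetic change. Their presence need not imply an unstable line, and for mouse fibroblasts it is grounds for inspection.

The loss of contrast follows from averaging. Let P be the parental mean and M that of truly deficient cells, and assume that a fraction f of the deficient culture binds like the parent. Its mean becomes fP + (1 − f)M, leaving a gap of (1 − f)(P − M). As f approaches one, real dependence disappears from view.

Antibody staining reveals positive cells regardless of origin. The analyst should therefore examine both lines for HS by flow cytometry at the passage used for liposomes, an hour after trypsinisation, with a viability dye and a secondary-only control. A deficient culture showing a positive subpopulation must be subcloned or exchanged for a verified stock before binding is interpreted.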